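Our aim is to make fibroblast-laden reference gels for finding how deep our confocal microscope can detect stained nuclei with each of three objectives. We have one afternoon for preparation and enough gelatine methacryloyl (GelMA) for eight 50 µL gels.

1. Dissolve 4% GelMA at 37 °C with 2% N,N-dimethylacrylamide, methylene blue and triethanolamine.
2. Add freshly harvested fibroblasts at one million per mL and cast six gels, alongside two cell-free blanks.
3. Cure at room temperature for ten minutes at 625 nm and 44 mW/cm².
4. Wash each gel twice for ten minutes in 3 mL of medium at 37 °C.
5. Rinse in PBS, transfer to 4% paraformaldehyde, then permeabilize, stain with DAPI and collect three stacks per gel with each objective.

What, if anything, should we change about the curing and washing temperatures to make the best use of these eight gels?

These gels need nuclei throughout their depth, or the last visible nucleus will say more about where the cells lie than about the objective. A 50 µL gel about 8 mm across is 1 mm thick. A million cells per mL gives roughly 25 nuclei per 100 µm of depth in a field 500 µm wide, which is adequate if they stay suspended.

I doubt that they will. Warm 4% GelMA is probably only a few times as viscous as water, so a fibroblast 15 µm across should sink at around 2 µm per second. That is over half a millimetre in five minutes. Such dilute GelMA sets slowly, if at all, at room temperature, and methylene blue curing may take minutes to immobilize the cells. Absorbed red light could also add a few degrees. The upper gel could thus lose most of its cells while a dense layer forms at the bottom.

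Cooling should prevent this cheaply. Heat crosses a millimetre of water in seconds, so thin moulds on cold metal should set much sooner. Brief chilling is of little concern for cells about to be fixed, and physically set GelMA generally crosslinks well.

Could the warm washes then melt the gels? They will undo the physical network, but the light dose is about 26 J/cm², and 2% dimethylacrylamide supplies about 0.2 M of additional polymerizable groups, so I expect a covalent network to hold. Warmth also helps remove monomer and dye. Twenty minutes will not clear all the methylene blue from this thickness, but the later solutions continue the washing, and it absorbs weakly at DAPI wavelengths. I see no reason to wash cold.

I am fairly sure settling is the risk worth acting on, though its speed is approximate. I would resuspend the cells just before casting, set the gels on metal at about 4 °C for five minutes, and immediately cure at room temperature as written, keeping the washes at 37 °C. I would take one blank through this sequence first, to confirm that it survives the warm wash before committing the six cell-laden gels.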